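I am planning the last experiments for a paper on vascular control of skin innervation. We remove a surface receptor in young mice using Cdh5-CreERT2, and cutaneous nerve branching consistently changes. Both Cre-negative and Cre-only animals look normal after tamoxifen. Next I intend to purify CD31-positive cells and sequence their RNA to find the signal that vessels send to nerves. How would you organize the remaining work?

A quick sequencing result would hand you vascular candidates for a defect that may originate in the nerve sheath. Perineurial cells carry VE-cadherin and are recombined by your driver, yet CD31 purification throws them away. Your controls cannot reveal their contribution either.

Collect cells by a Cre reporter instead. Recognize perineurium by Krt19, Slc2a1, Itgb4 and Perp without Pecam1, and compare receptor expression between genotypes. If the non-endothelial populations never express it, or clearly keep it, the worry fades.

Otherwise, spend your main effort on separating the sites genetically. Krt19-CreERT targets some perineurium without touching skin vessels. Because coverage is patchy, score branching per reporter-positive nerve structure in both mutants and controls, and treat an unchanged score as inconclusive. Keep hair cycle stages equal and examine the follicles, since they are targeted too. Recovering your phenotype would point toward the sheath. Support for such effects currently comes from one receptor, so yours may behave differently.

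A paper about vascular control needs deletion that demonstrably spares perineurium. Without that, limit the conclusion to Cdh5-expressing cells.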